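Compare something with nothing, and you learn what the whole thing does. It is easy to believe that you have learned what its cleverest part does.

Biologists, for instance, measure protein in tiny delivery particles by attaching a tag that switches on a light-producing enzyme. Plain buffer stays dark, so all the glow seems to come from the tag. But untagged particles can glow faintly too, perhaps because their proteins weakly activate the enzyme. The packaging has entered the measurement.

Now try a prediction in another field.

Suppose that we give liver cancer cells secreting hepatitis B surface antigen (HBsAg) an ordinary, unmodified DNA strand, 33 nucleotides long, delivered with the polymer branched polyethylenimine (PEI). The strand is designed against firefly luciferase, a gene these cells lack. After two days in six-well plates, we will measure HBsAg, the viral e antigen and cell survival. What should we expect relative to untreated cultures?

The strand has no target, but the cells still receive particles of polymer and DNA. These are the counterpart of the untagged particles, and any change they cause would, with an antiviral strand, be credited to its design.

The analogy only tells us to look. What is known, mainly from one cell line, is that secreted HBsAg falls by about 50–60%, while e antigen and survival barely change. The complexes may disturb antigen assembly or release, though that is unproven. PEI alone, the strand alone and PEI carrying a large DNA circle all fail to show it.

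Our firefly strand is thus the baseline that an antiviral 33-mer needs. Deliver both at equal dose and PEI-to-DNA ratio, credit the antiviral sequence only with the further fall, and check that its advantage survives a change of carrier.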